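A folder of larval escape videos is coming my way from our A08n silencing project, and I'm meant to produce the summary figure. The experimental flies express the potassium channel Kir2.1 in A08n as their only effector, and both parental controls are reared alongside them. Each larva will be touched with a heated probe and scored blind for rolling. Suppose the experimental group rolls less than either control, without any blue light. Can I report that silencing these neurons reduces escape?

A hasty verdict would throw out a real effect as an opsin artefact. Reduced responses before illumination are a problem when larvae express trafficking-enhanced Aion from 20×UAS, a finding based on one behavioural readout. These animals have only Kir2.1, so there is no Aion to leak, burden the cells or catch stray light. Kir2.1 suppresses firing continuously, and less rolling without light is the intended effect. I'll compare the fraction rolling with both parental controls as usual and report that chronic A08n silencing reduces escape.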